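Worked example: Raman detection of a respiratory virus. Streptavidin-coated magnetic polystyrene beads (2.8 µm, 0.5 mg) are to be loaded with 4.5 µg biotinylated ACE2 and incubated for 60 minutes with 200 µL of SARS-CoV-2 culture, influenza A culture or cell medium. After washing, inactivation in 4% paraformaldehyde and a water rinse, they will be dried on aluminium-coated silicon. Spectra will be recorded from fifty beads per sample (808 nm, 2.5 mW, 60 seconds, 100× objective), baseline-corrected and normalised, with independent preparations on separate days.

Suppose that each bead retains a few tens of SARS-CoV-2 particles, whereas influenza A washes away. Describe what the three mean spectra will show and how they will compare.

Let's weigh what sits under the laser. A 2.8 µm bead has a volume of about 11 µm³ and weighs roughly 15 pg. Our 0.5 mg therefore contains around 30 million beads, each carrying at most about 150 fg of ACE2, plus streptavidin. A virion weighs roughly 1 fg, so thirty add about 30 fg, or 0.2% of the bead's mass.

Could the bead swamp that signal? Our focus is roughly a micrometre wide and a few micrometres deep, so it samples much of the bead's interior but only a handful of virions. Polystyrene's aromatic rings scatter strongly, while viral protein gives weaker bands that largely duplicate those of the coating. Flat aluminium suppresses the silicon background but offers little enhancement. We should thus expect viral features around a thousandth of the main bead bands or less, whereas a visible difference would probably need percent-level changes.

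Would averaging rescue us? Fifty beads reduce random noise about sevenfold, but systematic differences in adsorbed culture protein, fixation and baseline remain. Normalisation mostly scales everything to polystyrene and cannot improve the virus-to-bead ratio.

We should therefore see three nearly superimposable bead spectra, dominated by polystyrene near 1001 cm⁻¹, with bands near 620, 1031, 1450 and 1602 cm⁻¹, and possibly broad iron oxide features. Influenza will match medium, and SARS-CoV-2 will show no obvious viral fingerprint despite successful capture. Any subtle statistical difference would need checking against uninfected conditioned medium. For a clear signal, we would add a virus-specific antibody carrying a surface-enhanced Raman label.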